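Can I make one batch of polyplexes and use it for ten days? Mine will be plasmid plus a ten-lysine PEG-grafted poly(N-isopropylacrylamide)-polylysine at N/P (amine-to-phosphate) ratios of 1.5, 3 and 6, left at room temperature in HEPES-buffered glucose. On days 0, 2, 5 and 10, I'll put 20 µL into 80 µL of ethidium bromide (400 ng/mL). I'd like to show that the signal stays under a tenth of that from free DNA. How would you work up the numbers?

Best answer: Set aside some polymer without DNA when you make the batch, at all three concentrations, and store it next to your samples. Your type of copolymer can knock roughly a quarter off ethidium's fluorescence all by itself. Quenching is the likeliest explanation, but you don't need to know the cause to proceed. If the same drop occurs in your sample wells, taking off an ordinary dye blank will hide some exposed DNA, and a loosening batch might still pass your cutoff.

On each measurement day, do the following.

1. Plate buffer, free DNA, the three polymer-only solutions and the three polyplexes together in replicate, all with your usual dye addition. Keep the DNA concentration equal wherever DNA is present.
2. Work out how far each polymer-only reading sits from the buffer-plus-dye reading.
3. Hold that gap up against both the net free-DNA signal and the small signal left in your polyplexes. A gap that looks tiny beside the first can be a large share of the second.
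4. If it is too small to matter for either, the ordinary blank is fine. Otherwise, calculate (polyplex − polymer-only at the same concentration)/(free DNA − buffer), using the dye-containing readings throughout.

This takes more wells and material. It is a serviceable approach, though nobody can promise you that it gives truer numbers. If the dimming comes only from unbound polymer, your lowest ratio could look more open than it is.

Fresh complexes at your ratios should come out below a tenth with these blanks. Distinctly negative numbers tell you that too much has been subtracted, but staying above zero is no certificate that the subtraction is right. Run a gel on the first and last days too. An absent free-plasmid band is separate evidence of binding, although it cannot vouch for your percentages.

Use the batch for as long as it stays under your cutoff, with matched blanks across the whole time course if the gap matters in either comparison.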